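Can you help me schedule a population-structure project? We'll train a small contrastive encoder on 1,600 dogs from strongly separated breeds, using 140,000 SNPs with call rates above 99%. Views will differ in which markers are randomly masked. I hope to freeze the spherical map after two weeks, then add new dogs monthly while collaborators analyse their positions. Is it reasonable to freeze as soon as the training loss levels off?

Clustering by data quality is a common reason to delay, but your call rates make it unlikely. The date depends more on what a settled loss means when the only disturbance is a set of signposted blanks. With every readable value guaranteed correct, a learner can probably reunite copies by their idiosyncrasies, and score well without learning much about kinship.

Your loss could thus flatten because the encoder knows those 1,600 animals individually. The reason is unproven, but in a setup like yours masking alone leaves roughly four times as many newcomers in the wrong clade as allele flipping does. Collaborators might read the strays as admixed dogs, and retraining later would move every coordinate they had used.

Use the first few days to put flipping at the centre of training, since stronger masking won't do the job. For each view in each batch, sample a rate uniformly from about zero to 0.99. At that rate, convert 0s and 2s to 1, and convert 1s to 0 or 2 by a coin toss. Apply your masking afterward with a separately sampled rate. Spend the remaining time running several seeds and classifying held-out dogs by their three closest training neighbours, and freeze the flip-trained map once that accuracy is stable to about a point.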